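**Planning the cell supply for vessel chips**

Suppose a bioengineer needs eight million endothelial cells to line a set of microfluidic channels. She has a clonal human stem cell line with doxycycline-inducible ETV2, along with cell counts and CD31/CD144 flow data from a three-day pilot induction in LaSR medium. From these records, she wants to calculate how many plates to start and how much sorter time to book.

Settle the induction medium before scaling up, because LaSR may leave about two-thirds of cells unconverted. Even mTeSR tends to do better, and plain, insulin-free DMEM/F12 can make sorting unnecessary.

Seed 100,000–300,000 cells/cm², then give the nearly confluent monolayer unsupplemented DMEM/F12 with 1 µg/mL doxycycline for three days. Numbers will fall, but adding insulin costs purity, so recover them afterward in endothelial growth medium. Divide eight million by the day 5 endothelial yield per seeded cell, roughly four, to estimate the input. Laboratories differ in their results, so pilot both media first.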